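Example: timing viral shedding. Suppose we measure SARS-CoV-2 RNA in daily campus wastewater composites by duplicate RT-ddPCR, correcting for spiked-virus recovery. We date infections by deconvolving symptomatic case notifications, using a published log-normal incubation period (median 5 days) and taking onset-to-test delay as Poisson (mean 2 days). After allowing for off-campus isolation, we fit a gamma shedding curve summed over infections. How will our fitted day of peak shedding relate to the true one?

Let's draw three points on a line: infection, notification and peak shedding. Our data constrain the gap between the last two. We locate infection by stepping back an assumed interval, roughly seven to eight days on average. If that step is a day too long, the fitted peak falls about a day too late after infection, and the curve can fit almost equally well.

How wrong could the step be? We haven't measured the two-day testing delay. Students with easy access might test within a day, while weekends and reluctance could stretch it to three, giving roughly a day of error either way. The incubation period adds to this. Five days suits early variants, but Omicron is nearer three to four, which would push our estimate another day or two late. These errors would preserve a broad picture of early shedding, but they matter when naming a day. Recovery correction and duplicate assays cannot address them.

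So our fitted peak will be approximately the true peak plus the assumed mean infection-to-notification delay minus the actual one. An offset of a day or two is plausible and will not appear in the fitted interval. We should obtain onset and test dates from case records, use a variant-matched incubation period, and refit across plausible delays. Until then, timing relative to notification is our firmer result.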